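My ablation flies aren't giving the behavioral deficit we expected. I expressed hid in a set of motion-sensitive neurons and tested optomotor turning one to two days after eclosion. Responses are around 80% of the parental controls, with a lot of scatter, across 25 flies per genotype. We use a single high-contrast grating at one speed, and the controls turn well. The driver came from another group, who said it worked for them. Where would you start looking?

I'd start by checking whether the neurons are actually gone when you test. Killing by hid is often incomplete, and if the driver comes on late in pupal life, many cells may still work a day or two after eclosion. Variable survival would explain both the small deficit and the scatter.

Dissect about ten good and poor turners at your testing age and count the cells against controls. Use an antibody or a LexA label if possible, since lost Gal4-driven GFP doesn't prove death. Cross the driver to UAS-GFP alone as well, to confirm the stock has the expected pattern. If cells remain, and especially if good turners have more, retest at five to seven days, keep the flies at 29°C to boost Gal4, or combine hid with reaper. Match the controls for age and temperature.

The next suspect is the stimulus. A high-contrast grating can saturate the response, allowing a few survivors or a parallel pathway to drive nearly normal turning. Try contrasts of roughly 5, 10, 25 and 50% at temporal frequencies of about 0.5, 2 and 8 Hz. A deficit that grows at low contrast would support this. Run both directions, and normalize for walking or flight activity so that sluggish flies don't inflate the scatter.

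If the cells are gone and the curves still overlap, they may be dispensable for this stimulus, or the circuit may have compensated. Losing only the ON or OFF pathway, for example, can largely spare grating responses, so test moving bright and dark edges separately. Acute silencing with shibire-ts at about 32°C, or with GtACR1, tests for compensation. Kir2.1 is a good fallback if killing stays patchy.

Before setting up new crosses, ask the other group exactly which effector, age, temperature and stimulus they used. Their success may have been with silencing, and repeating their conditions would give you a positive control.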